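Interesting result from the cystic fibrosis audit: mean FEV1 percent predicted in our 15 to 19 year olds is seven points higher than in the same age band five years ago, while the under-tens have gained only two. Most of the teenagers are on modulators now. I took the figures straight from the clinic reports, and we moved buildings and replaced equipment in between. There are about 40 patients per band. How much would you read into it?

I wouldn't read much into it until the percentages are recalculated. A modulator benefit of that size is plausible, but new equipment often brings different reference equations, and a switch from GLI 2012 to GLI Global could produce much of your pattern. For white children the two nearly agree until about eight to ten, then Global predicts progressively less through the teens. The same litres therefore score several points higher in teenagers, somewhat less so for FEV1 than FVC, while the under-tens barely move.

I'd work through it in this order:

1. Check which equations are named on a few reports from each period. Then put everyone's raw FEV1, age, sex and height through one GLI set, comparing z scores too. Whatever gain disappears came from the calculation.
2. Look for a step in stable patients' litres or heights at the move, which would implicate the spirometer or stadiometer. Staff biological control records help here.
3. Select tests consistently, such as each patient's best of the year, and check whether the bands differ in genotype or severity.
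4. Add confidence intervals. With 40 per group and an SD of 15 to 20, your seven points carries roughly seven to nine either way, so seven versus two could easily be chance.

The stronger test is each patient's change in the year before and after starting a modulator, ideally on the same equipment. If gains follow start dates rather than the moving date, I'd believe them. A smaller gain in the under-tens would be unsurprising, since they usually start nearer normal.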